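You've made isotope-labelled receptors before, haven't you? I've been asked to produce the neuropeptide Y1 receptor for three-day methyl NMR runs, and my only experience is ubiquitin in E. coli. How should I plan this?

I haven't, as I'm an AI, but I'd use Sf9 cells with methyl-13C methionine. Y1 has been made in insect cells for structural work, whereas your ubiquitin protocol is unlikely to give folded receptor. Allow six months or more, and prove three-day stability before buying label.

Start from a published Y1 construct with cleavable FLAG and His tags, omitting any intracellular loop fusion if you're studying activation. Check that methionines sit where you need probes. Extract in 1% DDM/0.2% CHS with an antagonist such as BIBO3304, exchange into 0.01% LMNG/0.001% CHS, and finish with size exclusion. You want 50 to 100 µM in about 180 µL for a 3 mm tube, or roughly 0.4 to 0.8 mg, so budget several litres per sample.

Rehearse with unlabelled receptor at that concentration for three days at 25 °C, aiming to retain about 90% of the monomer and binding activity. If it fails, try a lower temperature, then nanodiscs or stabilising mutations.

For labelling, transfer cells into methionine-free medium, infect at about 2 million per mL, add 200 to 250 mg/L labelled methionine and harvest at 48 hours. Optimise the timing of addition at small scale, checking incorporation by mass spectrometry. Exchange into D2O buffer and record SOFAST-HMQC spectra on a cryoprobe, ideally at 800 MHz. Collect two-hour blocks so you can discard late ones if the sample deteriorates, and run a matched blank to identify detergent peaks. Assign by mutating methionines individually, remembering that each needs another prep.

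If you need isoleucine probes and extensive deuteration for sharper lines, Pichia is the better host. E. coli offers the cheapest full isoleucine, leucine and valine labelling, but requires refolding or an evolved variant, so I'd choose it only with an experienced collaborator. Ask your spectroscopist which probes they need before ordering the gene.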